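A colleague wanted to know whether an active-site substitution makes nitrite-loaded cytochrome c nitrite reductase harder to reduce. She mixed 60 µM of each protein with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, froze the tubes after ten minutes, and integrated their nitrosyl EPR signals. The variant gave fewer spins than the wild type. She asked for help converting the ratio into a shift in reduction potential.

That ratio cannot go into the Nernst equation, because the variant sample is unlikely to be at redox equilibrium. A variant that sheds NO uses up two equivalents of dye through turnover, and its nitrosyl may reach only a third to a half of full occupancy. Accumulation can also take more than an hour, apparently because reduction is drawn along by slow departure of the proximal ligand. The wild type finishes in seconds.

She should first establish how much nitrosyl the variant can hold. She should prepare two anaerobic samples and freeze one at 30 minutes. The other should then receive 1.8 mM DEANO from a 20 mM alkaline stock and stand capped for 60 minutes more. This donor supplies enough NO to reverse the loss. Both tubes should be double-integrated against Cu-EDTA near 100 K at nonsaturating power, with a later time point to check that the wait was sufficient.

A much stronger signal of similar shape would show that her original tube was underfilled. It would not yield a potential either, since added NO shifts the equilibrium. That requires a separate, demonstrably reversible titration.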